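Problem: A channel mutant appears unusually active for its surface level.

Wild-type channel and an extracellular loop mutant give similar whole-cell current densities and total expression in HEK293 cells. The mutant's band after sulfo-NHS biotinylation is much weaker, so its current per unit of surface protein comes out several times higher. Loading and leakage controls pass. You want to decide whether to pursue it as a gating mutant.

Most people would repeat the pull-down with more material, but that preserves any bias in the denominator. The reagent needs accessible extracellular amines. A substitution could remove a lysine, bury it or draw it into a salt bridge, weakening the band without changing delivery. That possibility rests on modeling, so test it before claiming altered gating.

1. Compare both predicted structures. Keep the ratio only if exposed lysines clear of the membrane remain undisturbed and a known surface version labels far above an ER-retained control.
2. Otherwise, image mCherry fusions and those controls with EGFP-CAAX by confocal microscopy, using blind selection and uniform settings.
3. Per cell, calculate M = marker intensity where both channels exceed threshold / all above-threshold marker intensity. Average over independent transfections.
4. Confirm with plasma membrane blots normalized to Na/K-ATPase, including the retained control and an ER marker.

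If both assays show similar delivery, the apparent activity gain is unsupported. Do not divide current by M, which is not validated as a fine measure of abundance.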